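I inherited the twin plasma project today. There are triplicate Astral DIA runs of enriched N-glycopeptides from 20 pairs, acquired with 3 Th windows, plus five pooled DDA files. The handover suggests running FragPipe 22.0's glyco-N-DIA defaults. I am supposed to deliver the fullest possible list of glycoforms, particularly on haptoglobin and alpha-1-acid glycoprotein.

What could that library actually contain? Only glycans with UniMod identifiers survive the default export, so I could forfeit nearly half my identifications before matching starts. Requesting more DDA or expanding the glycan list would not change that rule.

I'll therefore put the DIA files straight into Byonic, with masses and charges computed from MS1. My settings will be two precursors per scan, 10 ppm for precursors, 20 ppm for fragments and 1% FDR per run, and I'll require repeat detection. Staying with MSFragger is tempting, but I'd expect about a quarter of the depth via DIA-Umpire and hardly anything by calling the files DDA.

If quantities are wanted, I'll first divide the library's unique peptide-glycan pairs by those identified, overall and by composition, and check absent compositions against the UniMod table. Unless I can verify a repair, I'll label the quantities as a subset.

The evidence favouring Byonic is slim, and its error control concerns peptides. I'll inspect Y ions and monoisotopic picks for both priority proteins myself.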